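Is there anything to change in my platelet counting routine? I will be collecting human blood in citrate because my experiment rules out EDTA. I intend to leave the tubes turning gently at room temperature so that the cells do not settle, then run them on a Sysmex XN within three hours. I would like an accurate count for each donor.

The usual routine is to keep blood mixing and multiply a citrate count by 1.1, but that factor only undoes dilution, and the mixing makes platelets clump. Expect about 30% to vanish from the count in three hours, by impedance or fluorescence, which is enough to make a normal donor look low. EDTA tolerates the mixer, whereas citrate and magnesium sulfate do not.

Stand your tubes upright and leave them alone. Invert them at collection and again just before counting, which takes care of settling. Run citrate immediately and then apply the 1.1, as even undisturbed tubes drop about 15% over three hours.

If a tube has already been rotated and reads low, report how it was handled and count a new draw promptly. The loss is too variable to add back.

Since you need up to three hours, collect a magnesium sulfate tube for the count, where standing costs almost nothing. Impedance reads it about 10% below EDTA even when fresh, so keep it in a rack and select the fluorescence channel.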